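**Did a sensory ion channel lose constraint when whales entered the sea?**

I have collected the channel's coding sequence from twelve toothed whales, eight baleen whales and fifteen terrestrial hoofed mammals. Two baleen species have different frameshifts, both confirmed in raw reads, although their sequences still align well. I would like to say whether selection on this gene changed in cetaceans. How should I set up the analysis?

**Best answer:** Most people would start by marking all cetaceans as test in RELAX. Run that, but regard it as provisional. It assigns one K to every whale branch, so toothed whales could drive a significant K > 1 (intensification) even if baleen whales have K < 1 (relaxation). Living in the same ocean does not guarantee the same selection.

Map the frameshifts and mask the disrupted codons, keeping both sequences. Different mutations suggest independent losses. Next, test baleen and toothed whales in separate runs, including each group's internal branches. Specify the terrestrial mammals as reference in both, leave the other whale group unlabelled, and correct for multiple testing.

If both K estimates fall on the same side of 1, a cetacean-wide summary is reasonable. If they fall on opposite sides, report the groups separately and make no claim about whales as a whole. A nonsignificant group remains inconclusive.

Finally, compare with branch-model dN/dS and repeat the baleen run without the pseudogenes to see whether intact copies are relaxed. Relaxation alone would not show that those copies have stopped working.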